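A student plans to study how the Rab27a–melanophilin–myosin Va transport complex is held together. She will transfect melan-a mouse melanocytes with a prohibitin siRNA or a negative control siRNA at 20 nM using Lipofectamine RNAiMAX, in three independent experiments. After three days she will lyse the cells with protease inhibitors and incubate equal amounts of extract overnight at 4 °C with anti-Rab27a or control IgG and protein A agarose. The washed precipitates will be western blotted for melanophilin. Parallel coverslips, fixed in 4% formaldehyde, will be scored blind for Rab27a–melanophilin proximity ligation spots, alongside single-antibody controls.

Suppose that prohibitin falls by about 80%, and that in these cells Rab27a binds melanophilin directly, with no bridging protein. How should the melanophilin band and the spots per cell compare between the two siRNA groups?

Let's start with what we remove. Prohibitin falls to a fifth of normal, but Rab27a binds melanophilin directly, so no component of that contact runs out. Any effect would have to be indirect.

Could we lose the partners themselves, through off-target silencing or destabilisation? Halving the limiting partner could roughly halve both signals and mimic weaker binding. However, seed-mediated effects at 20 nM are usually modest and would have to hit these particular proteins, and nothing given suggests that either needs prohibitin for stability. Input lanes would reveal such a loss, but we have no reason to predict it.

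Could we run short of GTP? Prohibitin supports mitochondria, and melanophilin binds GTP-loaded Rab27a. Cellular GTP is roughly hundreds of micromolar, while Rabs bind nucleotide with nanomolar or tighter affinity. Even a twofold drop would leave Rab27a saturated and GTP in excess over GDP, so viable cells should keep loading it.

Finally, we incubate for roughly 16 hours, long enough for complexes to dissociate and re-form in dilute lysate. That may reduce recovery, but similarly in both groups, and the coverslips avoid the problem because fixation captures the complexes within minutes.

We therefore expect about the same melanophilin band intensity and about the same number of spots per cell with either siRNA. Both should stand above their IgG and single-antibody backgrounds, showing that the association survives an 80% loss of prohibitin.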